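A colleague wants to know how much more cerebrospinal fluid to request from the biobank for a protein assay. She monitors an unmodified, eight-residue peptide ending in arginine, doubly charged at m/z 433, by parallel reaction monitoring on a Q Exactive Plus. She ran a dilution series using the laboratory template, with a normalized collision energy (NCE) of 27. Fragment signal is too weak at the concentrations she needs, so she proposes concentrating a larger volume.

The volume request should wait, because it depends on a quantification limit measured at what is probably too much energy. For a doubly charged ion, direct collision energy (CE) is approximately NCE × (m/z ÷ 500) × 0.9, which makes her setting about 21. Short, arginine-terminated peptides in this region usually yield the most signal at half that, CE 10-12. She may be breaking up the very fragments she wants to count.

She should inject her standard at direct CE 10, the instrument's minimum, and add 2 per run until the response clearly drops. She should then plot about ten leading fragments, singly and together. If the first point is highest, that is a usable result, reported as a maximum at the instrument limit.

Next, she should find a clean quantifier in digested fluid, choose its best energy while preserving the qualifiers, and test that against NCE 27 in triplicate. Evidence for this guidance is narrow, and her gain must be measured. Only then should she repeat the dilution series and calculate the volume.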